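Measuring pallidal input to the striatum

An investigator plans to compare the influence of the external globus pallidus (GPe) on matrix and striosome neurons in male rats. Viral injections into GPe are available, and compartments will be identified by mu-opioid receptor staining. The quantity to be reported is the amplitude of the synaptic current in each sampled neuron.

The direction of viral travel matters when labeled cell bodies are used to identify a pathway's targets. In such work, AAV1-Flpo in the male rat GPe marks striatal matrix neurons almost exclusively, resembling the pallidal boutons rather than the reverse projection. Since laboratories differ in what they find, users must check it against anterograde and retrograde tracers, and they obtain only putative recipients.

Here, however, the endpoint is a current in an individual cell. No label measures that, whichever way it travels, and standard optogenetic recording is the right approach.

Express channelrhodopsin in GPe neurons, allow time for it to reach their terminals, and prepare striatal slices. Confirm as usual that local striatal cell bodies lack the opsin. Patch neurons with a biocytin-containing pipette and evoke inhibitory currents with brief light pulses, keeping illumination and holding potential constant. Use tetrodotoxin with 4-aminopyridine to isolate direct input. Afterward, stain the slices, assign each filled neuron to its compartment, and compare the amplitudes, accounting for which animal each cell came from.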